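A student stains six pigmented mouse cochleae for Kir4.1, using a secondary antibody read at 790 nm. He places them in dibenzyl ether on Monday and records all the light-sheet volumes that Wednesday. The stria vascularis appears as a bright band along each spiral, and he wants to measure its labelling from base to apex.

**Which detail would a specialist check first?** She would check the time spent in dibenzyl ether, which here is two days.

**When does that time matter?** After one to two weeks, the stria develops nonspecific fluorescence at 647 and especially 790 nm, which can exceed true labelling even with stable dyes. Longer queues call for batch clearing or ethyl cinnamate.

**How should he proceed?** His images fall comfortably within the first week, so he should measure background-subtracted strial intensity along the spiral as usual, with routine antibody controls.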